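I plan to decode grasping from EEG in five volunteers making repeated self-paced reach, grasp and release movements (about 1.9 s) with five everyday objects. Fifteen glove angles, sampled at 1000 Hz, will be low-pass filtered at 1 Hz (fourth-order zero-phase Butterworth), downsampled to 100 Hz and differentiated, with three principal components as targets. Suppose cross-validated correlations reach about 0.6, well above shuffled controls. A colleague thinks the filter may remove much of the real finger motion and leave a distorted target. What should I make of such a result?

Your colleague's concern depends on where the motion's power lies. The glove responds to joint bending, and in these grasps the large excursions are the hand opening, closing and releasing over about 1.9 seconds. That puts the basic cycle near 0.5 Hz, with additional structure around 1 Hz and above. A fourth-order Butterworth run forwards and backwards retains over 99% of the amplitude at 0.5 Hz, about 86% at 0.8 Hz, half at 1 Hz and about 4% at 1.5 Hz, without shifting the timing.

You will therefore lose quick corrections and contact transients, and velocity peaks will be lower and broader, since differentiation gives faster components more weight. To invalidate the target, though, the grasp would have to consist mainly of those fast events. For ordinary self-paced grasps, the broad changes in posture should dominate and survive. You can quantify the loss by comparing the filtered angles and velocities with versions filtered at around 5 Hz.

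Could smoothing itself produce the correlation? Smooth traces have fewer independent samples, so chance correlations scatter more widely. However, shuffled controls passed through the same pipeline share that property. If the EEG carried nothing related to movement, your held-out score would sit among those controls, and filtering the glove signal would not lift it to 0.6. The correlation alone doesn't identify the source of the scalp signal, so a specifically cortical claim would need the usual eye and motion checks.

I would take the result as good evidence that your recordings predict the slow, dominant components of grasping, with a correlation corresponding to roughly 36% of the variance in those targets. The filter is a reasonable choice for that purpose. Describe the target as low-pass-filtered joint-velocity components, report the variance retained, and keep the claim to that timescale.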